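A biochemist attaching the protein LC3B to lipid would naturally assume that the faster gel band is all product. But the reaction also makes a soluble intermediate that can run there. Spin down the membranes, and the two part company.

A structural biologist may similarly trust a sizing column that indicates four subunits. Yet a compact or dissociating six-subunit assembly can emerge at that very volume, because elution reflects more than mass. In both cases, one position has two possible occupants.

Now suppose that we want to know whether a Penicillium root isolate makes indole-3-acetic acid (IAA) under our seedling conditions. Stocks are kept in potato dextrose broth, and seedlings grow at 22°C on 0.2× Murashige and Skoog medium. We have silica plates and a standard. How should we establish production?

We would be separating a mixture along just one dimension, where coincidences look like confirmation. Our spot is their band or peak, so we might overstate IAA.

In Trichoderma, another metabolite can run with IAA, and known producers can make none detectably in dilute plant medium while still branching roots. Nobody knows why the medium matters. For Penicillium, these are suspicions to test.

So grow it in both media, with and without 10 mM tryptophan. We can't pellet our impostor, so spray with van Urk–Salkowski reagent. Real IAA should match the standard's colour and strengthen with tryptophan. Then check that the seedling-medium extract itself activates DR5::GUS auxin reporter plants.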